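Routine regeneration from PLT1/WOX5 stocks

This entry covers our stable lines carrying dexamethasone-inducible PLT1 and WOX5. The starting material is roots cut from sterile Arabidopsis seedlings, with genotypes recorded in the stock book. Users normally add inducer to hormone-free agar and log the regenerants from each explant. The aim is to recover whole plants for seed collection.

In stable tomato lines, inducer throughout the medium leaves embryos stuck at the globular stage, which calls for local delivery from alginate beads. Arabidopsis roots regenerate on inducer medium, so follow the usual procedure.

1. Plate roots on 10 µM dexamethasone to activate both factors.
2. Leave them there or withdraw the inducer after five to seven days, since either schedule works.
3. Include solvent-only plates to reveal any background regeneration.
4. Record rooted plants per explant, because seed collection requires complete plants.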